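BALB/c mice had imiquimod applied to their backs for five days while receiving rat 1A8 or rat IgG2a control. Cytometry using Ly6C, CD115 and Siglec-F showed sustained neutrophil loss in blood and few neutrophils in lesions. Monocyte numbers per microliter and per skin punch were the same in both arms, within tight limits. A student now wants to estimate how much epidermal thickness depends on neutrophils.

As a simple model, let thickness be T = B + aN + bM, with baseline B, neutrophil number N and monocyte number M. Subtracting one arm from the other gives ΔT = aΔN + bΔM.

The last term causes trouble when depletion expands monocytes, as murinized 1A8 can, and another regimen is then required. These mice have equal monocyte numbers in circulation and lesions, so ΔM is effectively zero and ΔT = aΔN. The student can report mean control thickness minus mean depleted thickness, with a confidence interval, as the effect of removing those neutrophils.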